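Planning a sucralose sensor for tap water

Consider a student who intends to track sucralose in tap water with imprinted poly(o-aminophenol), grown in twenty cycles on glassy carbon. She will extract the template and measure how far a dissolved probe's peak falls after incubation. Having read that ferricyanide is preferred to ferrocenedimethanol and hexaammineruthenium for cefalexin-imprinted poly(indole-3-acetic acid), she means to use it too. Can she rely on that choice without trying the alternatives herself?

No, she cannot. That ranking is established for one film, about 7 nm thick after extraction, and she is changing both polymer and template. What she can borrow is the way of choosing. A film may suppress all three probes when newly grown, yet clearly hinder only one once extracted. Blocking by the fresh coating therefore cannot tell her which will report sucralose.

She should record cyclic voltammograms of all three on imprinted and non-imprinted electrodes at four stages: bare, polymerized, extracted and incubated. Some incubations must use sucralose-free water. The response is S = (I₀ − I)/I₀, with I₀ measured after extraction and I after incubation. Its margin over the controls matters more than its size, as soaking and nonspecific adsorption can also reduce a peak.

If every probe returns to its bare current, she should extract more gently. If all remain blocked, she should try fewer cycles or longer extraction. Controls that fall equally call for reworking the film. Otherwise, she should adopt the probe with the clearest margin over both controls.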